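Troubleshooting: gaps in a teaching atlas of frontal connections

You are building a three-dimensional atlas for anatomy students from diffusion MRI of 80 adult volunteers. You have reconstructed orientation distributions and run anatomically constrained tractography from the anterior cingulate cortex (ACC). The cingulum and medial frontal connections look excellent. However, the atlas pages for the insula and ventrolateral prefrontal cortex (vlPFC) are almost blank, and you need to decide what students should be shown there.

Likely cause: Fibers heading for these targets must cross the cingulum, forceps minor and anterior thalamic radiation. These large anterior–posterior bundles dominate the orientation distributions and carry streamlines off course, even in probabilistic tracking. Macaque tracing supports the lateral routes, so a blank page may be a false negative.

Check: Inspect the intervening white matter. If its orientations point mostly forward and backward, apply the following remedy, whose essential operation is step 4.

1. On a template, find the coronal slice at the anterior tip of the cingulate sulcus. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Build a square above it, extend that equally forward and backward into a cube, and retain the white matter.
2. Align the volunteers so that both voxels and orientations correspond. Exclude poorly aligned tissue, such as the gray–white boundary.
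3. Sample amplitudes F along a few hundred shared directions. For every voxel v and direction d, calculate the standard deviation across volunteers, SD(v,d).
4. Inside the region in each native space, calculate F′(v,d) = F(v,d) / SD(v,d). Weak but consistent orientations now compete better.
5. Consider flooring near-zero deviations and restoring each voxel's original total amplitude to keep cutoffs meaningful. Both precautions are untested. For MRtrix, refit spherical harmonics.
6. Track again with identical settings, using probabilistic tracking for densities and deterministic tracking to view trajectories.

Verification: Probability should move toward medial–lateral directions. Streamlines should reach the vlPFC and turn backward through the extreme capsule to the insula, as in tracer anatomy. Dorsolateral connections may also grow, but uniform gains suggest mere flattening. Repeat with different floors and with each half of the sample.

Limits: Evidence is thin, lacks human ground truth, and does not cover multi-tissue deconvolution or b-values above 2000 s/mm². Show both corrected and uncorrected maps.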